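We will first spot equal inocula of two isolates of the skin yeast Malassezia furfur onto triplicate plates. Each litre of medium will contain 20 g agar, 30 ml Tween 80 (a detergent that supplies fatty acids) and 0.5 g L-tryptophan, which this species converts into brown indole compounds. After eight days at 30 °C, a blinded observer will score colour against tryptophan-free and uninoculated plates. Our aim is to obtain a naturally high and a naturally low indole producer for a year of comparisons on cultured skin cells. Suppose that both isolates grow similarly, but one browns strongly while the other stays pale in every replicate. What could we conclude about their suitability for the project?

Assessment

A pale colony could simply be a smaller or less active one, but equal inocula and similar growth make that unlikely here. Tryptophan can also discolour as it oxidises, and the yeast might make unrelated pigments. The uninoculated and tryptophan-free plates cover those possibilities, so with blinded scoring we could trust the colour difference.

Could the substrate be limiting? At 204 g per mole, 0.5 g per litre is about 2.4 mM, and it is the only added nitrogen source, so growth and pigment formation draw on the same supply. Still, both isolates receive the same amount, and strong browning in one shows that there is enough to make pigment.

The harder question is what paleness measures. Brown colour requires molecules with enough conjugation to absorb visible light, whereas a simple indole ring absorbs in the ultraviolet. Malassezia products such as indole-3-acetic acid and indole-3-carbaldehyde are essentially colourless, yet can activate the aryl hydrocarbon receptor in skin cells. An isolate that converts little tryptophan would look pale, but so would one that makes abundant simple indoles and rarely joins them into pigments. Converting just one percent of the supply would give about 24 µM product, potentially active and quite invisible. Replicate plates would repeat that ambiguity faithfully.

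The ranking must also survive a change of medium. Skin cell media supply plentiful alternative nitrogen and typically only tens of micromolar tryptophan, usually at 37 °C. The need to break down tryptophan for nitrogen largely disappears, so the gap between isolates could shrink or even reverse.

We could confidently conclude that the isolates differ in pigment formation on this agar, but there is a substantial risk that the pale one is not a low indole producer. Before committing the year, we should measure both isolates' indoles, including the colourless ones, by liquid chromatography with mass spectrometry, normalised to biomass and under the conditions intended for the cell experiments. Until then, they remain candidates.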